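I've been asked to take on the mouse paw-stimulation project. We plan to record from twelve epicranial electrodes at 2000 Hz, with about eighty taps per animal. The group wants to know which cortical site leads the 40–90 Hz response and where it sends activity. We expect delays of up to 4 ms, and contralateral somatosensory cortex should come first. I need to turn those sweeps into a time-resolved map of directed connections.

A rushed map could show two sites sharing the lead when only one drives the response. In whisker-evoked rat EEG at 1000–2000 Hz, a General Linear Kalman Filter fitted to all trials together with typical constants fails to separate the driver from the runner-up, even when the fit looks excellent. I should watch for that in mice.

So I'll keep 2000 Hz, cover 4 ms with eight lags, and set both adaptation constants to 0.02. Each tap gets its own fit and its own squared partial directed coherence, and only then do I average. These fits adapt more slowly, so I'll compare peak latencies with known physiology.

Is this sure to work? No. It works for rat whisker responses, but it isn't established for mouse paws. I can check by running both strategies on mouse recordings with a known driver and bootstrapping its outflow lead over the runner-up across animals. If separate fits give a 95% interval above zero, I'll use them. If neither strategy does, I'll revisit preprocessing, order and constants.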